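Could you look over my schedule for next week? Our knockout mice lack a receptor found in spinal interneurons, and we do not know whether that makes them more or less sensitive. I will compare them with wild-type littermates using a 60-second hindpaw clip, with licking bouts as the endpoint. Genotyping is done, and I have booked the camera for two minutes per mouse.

Book nearer ten minutes. Fewer licking bouts could mean either phenotype, because intense paw shaking probably takes time away from licking.

Film a baseline, the pinch, and five minutes following removal, piloting that interval to ensure wild types finish recovering. Make pinch shaking time, pinch licking, and post-removal licking your main endpoints. Knockouts that shake longer and are still licking after their littermates settle are hyperresponsive, even if they lick less while clipped. Call them less sensitive only if responding drops without substitution or motor impairment. The trade-off is not firmly established, so inspect individual timelines.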